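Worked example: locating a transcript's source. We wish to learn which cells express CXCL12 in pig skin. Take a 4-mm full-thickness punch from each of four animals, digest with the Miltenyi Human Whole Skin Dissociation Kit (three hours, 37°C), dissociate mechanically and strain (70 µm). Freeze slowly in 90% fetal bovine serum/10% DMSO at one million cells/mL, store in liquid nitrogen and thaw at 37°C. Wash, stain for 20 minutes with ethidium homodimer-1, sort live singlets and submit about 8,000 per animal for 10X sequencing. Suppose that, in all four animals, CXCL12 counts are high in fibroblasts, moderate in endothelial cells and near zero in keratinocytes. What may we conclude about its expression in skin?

These cells were frozen and thawed before sequencing, so we might ask whether their RNA still reflects the skin. Cryopreservation can kill fragile cells and, like warm digestion, raise stress transcripts such as FOS and the heat-shock genes. To mislead us here, however, it would have to create abundant CXCL12 in fibroblasts or selectively erase it from keratinocytes, in all four animals. That is implausible. Cells that survive slow freezing in DMSO keep largely intact RNA and their cell-type identity, and the live sort removes the leaky cells in which degradation is worst. Unequal survival mainly changes how many cells of each type we recover, whereas we are comparing expression per cell.

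We may conclude that, among the cell types recovered, fibroblasts are the strongest expressers of CXCL12 mRNA in pig skin, endothelial cells express it at a lower level, and keratinocytes express little or none. The transcript's source is therefore chiefly dermal, as befits a stromal and vascular chemokine.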